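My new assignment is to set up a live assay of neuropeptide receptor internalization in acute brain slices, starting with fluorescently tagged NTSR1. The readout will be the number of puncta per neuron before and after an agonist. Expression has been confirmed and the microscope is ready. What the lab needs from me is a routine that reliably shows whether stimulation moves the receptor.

I should ask what the receptors experience before my "before" picture. The tissue stores its own peptide, and the blade probably sets some free. Simply resting the slices would let that ligand fill cells with puncta and shrink the effect I am after.

So the routine will center on reversible blockade: 1 μM SR48692 from the start of recovery to the end of holding. Only at imaging will I change to warm ACSF without drug, record the starting stack and give 10 μM PD149163. My instinct is to worry about residual antagonist, but so strong a stimulus still produces internalization. Potency measurements would be another matter.

I will track each slice's change in puncta at 15, 30, 45 and 60 minutes, beside unstimulated and permanently blocked slices. Since support for pretreatment is only qualitative, I will also try omitting it.

Any later receptor needs its own validation. Delta opioid receptors, for example, require electrical activity to be suppressed by ion substitution, because an antagonist does not undo their redistribution after slicing.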